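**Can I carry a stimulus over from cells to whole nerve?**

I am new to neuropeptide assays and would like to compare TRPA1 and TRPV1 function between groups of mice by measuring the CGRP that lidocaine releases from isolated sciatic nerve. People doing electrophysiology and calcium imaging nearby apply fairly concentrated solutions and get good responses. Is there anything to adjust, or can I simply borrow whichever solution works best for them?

**Best answer:** CGRP release reports on these channels only to the extent that it requires them, and that changes with lidocaine concentration. At 10 mM, deleting either channel takes away upwards of 90%, and deleting both abolishes release. At 30 mM, the wild-type response shrinks and knockouts begin secreting by another pathway, fed partly by intracellular calcium stores. The difference you want to measure disappears.

So make your own 10 mM solution, even though patch clamp may need 30 mM and imaging can still detect TRPA1 loss there. Dissolve 2.71 mg/mL anhydrous lidocaine hydrochloride in carbogenated synthetic interstitial fluid (1.5 mM calcium, pH 7.4). After a half-hour wash, give each nerve a single sequence of buffer, buffer, lidocaine and buffer, five minutes apiece, all at 32°C. Measure CGRP by ELISA, take the third sample minus the second, and run a Mann–Whitney test.

Evidence is limited to those two concentrations, so the changeover point is unknown. Before trusting any other, confirm that it releases CGRP from wild-type nerves but not from double knockouts.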